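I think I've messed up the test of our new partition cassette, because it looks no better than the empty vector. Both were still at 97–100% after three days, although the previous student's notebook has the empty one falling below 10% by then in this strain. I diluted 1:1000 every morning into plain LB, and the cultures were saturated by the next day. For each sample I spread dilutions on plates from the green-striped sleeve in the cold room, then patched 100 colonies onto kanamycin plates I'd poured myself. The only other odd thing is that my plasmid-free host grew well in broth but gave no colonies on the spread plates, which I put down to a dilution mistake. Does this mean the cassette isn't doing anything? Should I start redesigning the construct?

Don't redesign yet. My best bet is that the green-striped plates contain kanamycin. That would explain why your plasmid-free host gave no colonies, and it would mean only plasmid carriers grew on your spread plates. Nearly every colony you patched would then be resistant, however much loss had occurred, so this run can't tell you whether the cassette works.

To check, streak the plasmid-free host and a plasmid carrier on a green-striped plate, freshly poured plain LB and one of your own kanamycin plates. If the host grows only on plain LB while the carrier grows on all three, you have your answer by tomorrow. Ask what the stripe means, too. If you kept your spread plate counts, look at those now. Saturated LB cultures should give a few billion colonies per ml, so a falling count for the empty vector alongside a steady one for the cassette would be an early hint that it works.

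Any saved cultures or glycerol stocks can be replated on plain LB straight away. Otherwise, repeat with three independent colonies per construct, grown with kanamycin first and washed before the first passage. Your 1:1000 dilutions are fine and give about ten generations a day. Sample at day zero and daily, spreading 100 µl of the hundred-thousandfold and millionfold dilutions on your own plain LB. Patch onto kanamycin and then plain LB to confirm transfer, including the host as a control.

If the host grows on the green-striped plates after all, look at its streak on your kanamycin. Growth there means your patches weren't being selected, so repour with fresh stock at 50 µg/ml, added once the agar has cooled to about 55 °C. If both batches behave, confirm that your strain and empty vector match the previous student's and that the broth is antibiotic-free, then extend the run to 60 to 100 generations. You can only judge the cassette once the empty vector is measurably lost.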